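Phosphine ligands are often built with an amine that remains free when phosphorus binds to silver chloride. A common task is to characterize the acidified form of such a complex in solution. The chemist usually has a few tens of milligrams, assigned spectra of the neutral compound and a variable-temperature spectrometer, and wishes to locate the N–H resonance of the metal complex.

Use one equivalent of HCl, and keep the sample cold throughout. Chloride may seem undesirable because it can bind silver, but that binding appears to preserve the complex, as a soluble ammonium dichloroargentate zwitterion. Triflic acid can instead yield solid AgCl and a phosphonium salt, even at −70 °C. HBF₄ is untested but probably shares this risk, while acetic acid is too weak for an arylamine.

Record about 10 mg in CD₂Cl₂ at −70 °C. With the tube in a dry ice bath, add 4 M HCl in dioxane at 0.25 µL per µmol, and return it to the cold probe. Look for N–H around 10 ppm. If the phosphorus resonance is shapeless, raise the temperature to −60 °C and then −50 °C, above which decomposition is likely. A doublet that persists under proton decoupling indicates bound silver, whereas the phosphonium salt collapses to a singlet.

This guidance rests on a single ligand, and the zwitterion assignment on computation, so establish the temperature range for each compound by repeating spectra. The procedure does not furnish the simple protonated AgCl cation.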